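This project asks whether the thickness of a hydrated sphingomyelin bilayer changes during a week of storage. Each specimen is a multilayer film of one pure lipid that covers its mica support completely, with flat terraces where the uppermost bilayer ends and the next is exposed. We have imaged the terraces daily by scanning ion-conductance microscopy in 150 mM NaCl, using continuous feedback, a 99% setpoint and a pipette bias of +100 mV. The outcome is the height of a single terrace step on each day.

Step heights will be taken directly from the levelled images. Such readings become misleading when the upper and lower surfaces differ in charge, as with a lipid patch on bare mica, because the pipette stops at a different distance from each. Here the mica is completely covered, and both sides of every step present the same headgroups. The two standoffs are equal and cancel, so no charge correction or second bias is required.

The analysis will proceed as follows.

1. We will fit a plane to the lower terrace alone and subtract it from the whole image, so that the step does not distort the levelling.
2. We will exclude edge pixels and debris, then take the separation of adjacent peaks in the height histogram as the step height.
3. We will average the steps within each specimen and day, treating specimens as the independent replicates.
4. We will report each specimen's change from the first day, together with the mean change and its confidence interval.

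Differences below about a nanometre will be interpreted against the scatter of repeated scans.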